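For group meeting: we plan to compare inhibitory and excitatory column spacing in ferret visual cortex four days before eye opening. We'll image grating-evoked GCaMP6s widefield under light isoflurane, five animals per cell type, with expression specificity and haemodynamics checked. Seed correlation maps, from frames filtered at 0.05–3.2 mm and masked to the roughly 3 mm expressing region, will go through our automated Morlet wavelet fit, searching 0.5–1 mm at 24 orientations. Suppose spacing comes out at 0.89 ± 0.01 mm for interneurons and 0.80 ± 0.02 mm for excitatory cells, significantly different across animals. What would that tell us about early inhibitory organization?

The tempting interpretation is that inhibitory columns start out about a tenth farther apart than excitatory ones. Specificity and haemodynamics are checked, so we can put those aside. Isoflurane and stimulation through closed lids may weaken or broaden responses, but both groups share those conditions, which mainly limit how far we generalize. Differences in brightness or optical blur could widen patches, though they should do little to the repeat distance of a strongly periodic map.

That assumes both maps are periodic, which we haven't established at this age. Our wavelet fit returns a best wavelength between 0.5 and 1 mm for any input. If immature interneurons respond to gratings as one broad sheet, they will still be assigned a column spacing.

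Our preprocessing could make that number look convincing. A filter passing scales up to 3.2 mm retains variation nearly as wide as the expressing region, so broad coactivation can dominate the seed correlations. The mask then adds an edge, and wavelets spanning several cycles will meet it across much of a 3 mm field. Smooth structure should favour the long end of the search, and averaging fits at the ceiling with shorter, noisy ones could give 0.89 mm. Similar masks and identical settings would reproduce this in every animal, so neither the small error nor the significance protects us. The excitatory value is plausible for ferret, but comes from the same procedure.

We should therefore inspect each animal's unfiltered responses and radial correlation profiles for repeated patches, with a trough followed by a second peak near the fitted distance. We should also send smooth, nonperiodic surrogate frames with matched noise through the same filter, masks and fit, to see whether they too give about 0.89 mm.

Until the real maps show periodicity beyond those surrogates, our reading is that the two signals differ spatially, with inhibitory columns still undemonstrated. Their absence is only a possibility, but we are confident these numbers alone cannot establish wider spacing.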